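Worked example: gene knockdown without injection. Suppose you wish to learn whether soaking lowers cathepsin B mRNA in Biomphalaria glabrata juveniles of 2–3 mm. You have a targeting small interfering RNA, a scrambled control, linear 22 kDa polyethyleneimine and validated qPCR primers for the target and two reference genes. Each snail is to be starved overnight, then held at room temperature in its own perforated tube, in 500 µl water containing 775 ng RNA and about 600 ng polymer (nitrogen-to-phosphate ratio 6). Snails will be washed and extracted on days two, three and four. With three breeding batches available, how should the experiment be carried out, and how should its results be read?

Imagine that you report knockdown, with stable reference genes and an unremarkable scrambled control, and it proves wrong. One step those checks cannot see is which snails reached extraction. Polyethyleneimine damages membranes, so you might have analysed only hardy survivors. However, 600 ng in 500 µl is just 1.2 µg/ml, some bound to RNA and more likely to be taken up by mucus. To manufacture knockdown, deaths would have to be substantial, related to cathepsin B expression and different between two arms receiving the same polymer dose. That is unlikely, and recording deaths would expose it.

Another possibility is that cathepsin B, a digestive protease, shifts with starvation or declining water quality. That could appreciably distort a comparison with fed or day-zero snails, but it should largely cancel against scrambled controls held identically and collected on the same day.

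Finally, a scrambled sequence cannot reveal off-target effects of the targeting RNA. Those matter greatly for a phenotype, but are a much less likely explanation for a fall in the very transcript you targeted.

I would proceed as planned. Within each breeding batch, allocate size-matched snails to targeting complexes, scrambled complexes, polymer alone and water, with about five per treatment per day. Add naked targeting RNA if you want to know whether the polymer is necessary. Form complexes fresh, keep the perforations above the water, and check that snails stay immersed. Wash and extract them individually, recording survival. Normalise to both reference genes and calculate ΔΔCt against scrambled controls from the same batch and day, checking that all three batches agree. A consistent increase of one cycle means roughly 50% knockdown, and two cycles roughly 75%. Such a result would show that soaking lowers whole-snail cathepsin B mRNA, although protein need not fall equally. No change would mean only that this sequence and delivery regimen did not measurably work.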